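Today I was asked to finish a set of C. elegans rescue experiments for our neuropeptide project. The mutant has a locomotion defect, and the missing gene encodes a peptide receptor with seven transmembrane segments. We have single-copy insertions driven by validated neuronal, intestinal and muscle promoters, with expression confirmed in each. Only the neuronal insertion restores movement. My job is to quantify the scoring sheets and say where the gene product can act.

Could this protein be working somewhere other than where we expressed it? I would worry about that with a convertase such as EGL-3, which may be released and can sometimes rescue from tissue lacking detectable substrate. Even there, findings vary between labs and phenotypes, so I would check with several tissues and targeted removal.

Our gene encodes a receptor that spans the membrane seven times. Its ligand travels, but the receptor stays in the cell that made it. The promoters are already validated, and the unsuccessful insertions are expressed, so the ordinary reading holds.

I will calculate fractional rescue as (M − T)/(M − B), where M is the frequency of defective movement in the mutant, T is that in the insertion strain, and B is that in the parental background. I will plot independent scoring days for all three tissues and report that neuronal expression is sufficient, supporting a neuronal site of action. Experiments on secretion or precursor cleavage would add nothing to that claim, so I can make the figure today.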